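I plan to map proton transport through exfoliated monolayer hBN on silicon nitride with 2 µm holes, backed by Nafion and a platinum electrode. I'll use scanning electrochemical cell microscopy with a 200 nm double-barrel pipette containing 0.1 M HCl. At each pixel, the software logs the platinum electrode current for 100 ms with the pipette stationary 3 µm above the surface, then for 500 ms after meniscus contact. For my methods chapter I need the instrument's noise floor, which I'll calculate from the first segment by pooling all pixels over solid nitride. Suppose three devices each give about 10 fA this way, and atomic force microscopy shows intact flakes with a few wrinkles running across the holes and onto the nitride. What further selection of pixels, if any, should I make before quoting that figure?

During that first segment, your pipette is 3 µm above the surface, and no liquid connects it to the sample. Ions can flow between the two barrels through the meniscus, but they have no route to the platinum electrode. What you record there should be the noise of the amplifier and wiring, together with whatever the mounted device picks up. Any reason for excluding pixels has to explain how they would differ under those conditions.

The wrinkles are the obvious candidate. They might conduct protons more readily than flat hBN, or provide a channel from a hole out onto the nitride. That could matter if you were treating the current after contact over nitride as a blank. But a wrinkle cannot carry current from a pipette that hasn't touched it, and its height should be nanometres to tens of nanometres, far short of your gap. The same reasoning disposes of pixels near hole edges, and of any pinholes too small for the atomic force microscope to see.

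Then there is electrical disturbance from the scan itself. The pipette is stationary, so you aren't recording during the approach, when movement changes the capacitance. A little settling could remain, but I would expect it to follow the timing of each hop, so choosing different locations wouldn't remove it. Mains pickup and noise from the capacitance of the device should likewise be shared across the map, and they are part of the floor your setup actually has. Getting about 10 fA on all three devices also argues against one poor connection or unusual mounting setting the value.

Further selection could even make the number less honest. If you discard pixels because their traces look noisy, you trim the very distribution whose width you are trying to report.

I'm confident that you need no further selection. Pool the nitride pixels as planned, and quote about 10 fA as the noise floor measured before meniscus contact, giving the statistic and bandwidth you used.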